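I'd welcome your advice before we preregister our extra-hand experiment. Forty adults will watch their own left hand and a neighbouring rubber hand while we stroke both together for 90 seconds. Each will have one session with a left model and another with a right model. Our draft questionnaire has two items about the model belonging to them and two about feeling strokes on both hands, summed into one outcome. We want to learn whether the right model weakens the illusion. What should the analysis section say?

Touch can be felt on both hands about equally with either model when the real hand is visible, even though the mismatched model is owned less. Your sum could therefore bury the effect you want.

Register the mean of the two belonging items as your primary outcome, worded without reference to side. Compare it between sessions using a paired t-test. List the touch items as secondary, predicting little change. That prediction has limited support so far, so specify equivalence bounds and test it too.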